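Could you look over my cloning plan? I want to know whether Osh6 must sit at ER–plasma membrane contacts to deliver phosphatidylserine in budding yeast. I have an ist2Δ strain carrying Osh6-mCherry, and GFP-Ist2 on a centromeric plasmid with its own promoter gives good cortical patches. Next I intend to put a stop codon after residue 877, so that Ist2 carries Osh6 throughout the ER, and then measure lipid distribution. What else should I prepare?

Deleting the plasma-membrane-binding end is the usual move, but it does not cleanly release Ist2 into the general ER. Tagged Ist2[1–877] mislocalizes and appears to aggregate, even from its own promoter in ist2Δ cells. A substitute plasma membrane anchor rescues it, so the long disordered tail seems to need both ends attached. A transport defect could therefore just mean that you have lost functional Ist2. Do not count on dimmer transformants to help.

1. Make a graft your main design. Fuse residues 704–761, which contain the whole Osh6-binding region, to the cytosolic side of a well-behaved ER resident. This is untested, so pilot several versions.

2. Include a spacer of about 23 or 40 residues on the ER side, because the region recruits Osh6 poorly when it lies against the membrane.

3. Keep the truncation only as a comparison. Add a prenylated version to test whether the native anchor matters, remembering that this restores tethering and will not move Osh6 to the general ER.

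4. Image everything beside full-length Ist2, with an ER marker. Stay in ist2Δ cells, since endogenous Ist2 could mask defects through dimerization. General ER targeting should include a nuclear ring, whereas peripheral patches overlapping a tricalbin indicate contacts. Redesign any construct that gives weak signal or stray puncta across transformants.

5. Check Osh6 recruitment separately against a binding-site mutant, since some Osh6 is normally cytosolic.

6. Then follow a phosphatidylserine reporter and test rescue of ist2Δ psd1Δ growth without ethanolamine. Failure speaks to location only if the construct has passed both imaging checks.

The aggregation is inferred from microscopy of this one tether, and results from other labs are mixed. Check how the truncation behaves with your own tag and strain before committing to the full experiment.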